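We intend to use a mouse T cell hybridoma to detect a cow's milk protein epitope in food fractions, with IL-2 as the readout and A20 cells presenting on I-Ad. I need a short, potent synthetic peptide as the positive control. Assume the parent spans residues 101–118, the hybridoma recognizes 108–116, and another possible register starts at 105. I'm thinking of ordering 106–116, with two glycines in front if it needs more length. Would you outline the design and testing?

I would make native 104–116 your first choice. Your proposal removes the other register's first anchor, but it also removes flanking residues that may matter to your hybridoma.

The precedent is ovalbumin on I-Ad with DO11.10 cells. There, a peptide with only two residues before the core needs about seven times the concentration and reaches a lower maximum. Two added glycines restore the maximum but only some of the potency. Four native residues give complete activity, even with an overlapping register present. Sharing I-Ad doesn't guarantee the same gain for milk protein: in the lysozyme epitope HEL11-25, the native residues two and three places before the core can be replaced without losing potency. Hence the comparison in this plan.

1. Subtract four from the first core position. Here, 108 − 4 gives 104.
2. Specify the natural residues at 104–107, including the potential anchor at 105. Remove that anchor only if its register proves to mask your epitope or your assay comes to require a single register.
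3. Leave 108–116 unaltered and amidate the C-terminus. Don't try to compensate for a short flank by engineering the core anchors.
4. Have any shorter candidate made with an identical C-terminus and matching chemistry at both ends. This includes 105–116, which you shouldn't assume is equivalent.
5. Prepare equal molar dilution series of 104–116, the shorter candidate and the parent. Run them in triplicate with fixed numbers of A20 and hybridoma cells, alongside blanks without peptide, and extend the doses far enough to define each plateau.
6. Measure IL-2, estimate the half-maximal dose and the maximum for each peptide, and repeat on another day. If 104–116 trails the parent, examine the other residues you removed before shortening further.

A shorter peptide earns the job only by doing at least as well as 104–116 in both potency and maximum. Unless it does, build your positive control with the native flank starting at 104.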